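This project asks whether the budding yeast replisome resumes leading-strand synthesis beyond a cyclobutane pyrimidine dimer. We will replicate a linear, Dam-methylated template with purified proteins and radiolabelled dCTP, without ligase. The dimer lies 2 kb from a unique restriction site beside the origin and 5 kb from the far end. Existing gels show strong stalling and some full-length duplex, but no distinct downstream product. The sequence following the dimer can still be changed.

**Enrichment.** We will place three different unique sites about 20, 50 and 85 nucleotides downstream, since gaps protect sites from cleavage. The nearest alone would overestimate restart because lagging-strand daughters can survive it, whereas re-priming gaps can span all three. After cutting beside the origin, we will electroelute full-length DNA and digest aliquots with DpnI plus the nearest one, two or three enzymes.

**Identification.** Native and then denaturing electrophoresis will resolve the strands in each resistant band. Restart requires both a 2 kb stalled strand and a strand of 5 kb minus the gap. Fragments of a few hundred nucleotides indicate lagging-strand contamination. Cleavage far downstream will not count as confirmation, because contaminants are duplex there too.

**Decision rule.** We will adopt the shortest window that removes Okazaki fragments and retains both long strands. The distances rest on qualitative evidence from one system, so this comparison is our calibration.

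**Controls and reporting.** Both strands must disappear with undamaged template and without Cdc45. Because shorter gaps are lost, recovery will be reported as a lower bound.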